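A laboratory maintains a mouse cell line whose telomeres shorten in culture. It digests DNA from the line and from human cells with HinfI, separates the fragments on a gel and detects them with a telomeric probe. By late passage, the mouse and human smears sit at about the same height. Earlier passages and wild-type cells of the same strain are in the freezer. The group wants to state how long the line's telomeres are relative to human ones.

**1. Do smears at the same height imply equally long telomeres?**

No. Mouse subtelomeres have few restriction sites, leaving roughly 10–15 kb of nontelomeric DNA on the fragments, whereas human fragments carry only a few kilobases. Short mouse telomeres can therefore appear two to three times their true length. A footnote would leave the comparison wrong, so the numbers themselves need correcting.

**2. How can the group obtain repeat lengths from a gel?**

It should digest wild-type, early-passage and late-passage DNA, quantify the digests by fluorometry and load equal masses on one pulsed-field gel. Short samples also need a constant-field 0.7% gel, since pulsed-field analysis can miss fragments under about 5 kb.

After probing the denatured DNA and subtracting background, it reads intensity ODᵢ at each length Lᵢ. Each lane yields a total signal I = ΣODᵢ and a mean M = ΣODᵢ/Σ(ODᵢ/Lᵢ). Fitting M = S + kI within each gel gives S, the length remaining at zero repeat signal.

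The answer is M − S, reported with its uncertainty and the raw mean. Human values need their own offset or sequencing. Without a series, subtracting 10 kb gives a result that must be labeled approximate. That figure rests on C57BL/6 material cut with HinfI, so other strains or enzymes need recalibration.

**3. How should the answer be checked?**

The plot should be linear and the gels should agree, although uneven loading or interstitial repeats can distort the fit. Quantitative FISH of mixed metaphases, with species distinguished by centromere position, should reproduce the corrected ratio.

If M approaches S, nanopore sequencing is preferable. Ligate an overhang-complementary adapter to undigested DNA and measure tracts from adapter to subtelomere. To avoid favoring short telomeres, include reads from longest downward until read length falls below the running median tract length. Report that median and the fraction under 3 kb.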